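Surface staining for CD161 is meant to show which human T cells carry that protein. Strong stimulation lowers it at the surface, probably by internalisation, so responding cells are filed as negative although they are still in the tube.

Staining for CD11b likewise serves to pick out microglia, the brain's immune cells. After developmental loss of the actin regulator Arp2/3, some lose much of this marker, for reasons unknown, and can fall outside the usual selection. In both cases, the experimental change weakens the feature used for recognition.

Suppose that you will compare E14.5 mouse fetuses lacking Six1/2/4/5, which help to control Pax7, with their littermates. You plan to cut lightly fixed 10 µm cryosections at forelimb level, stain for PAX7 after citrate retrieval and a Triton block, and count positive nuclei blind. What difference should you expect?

The deletion corresponds to stimulation or Arp2/3 loss, and PAX7 to the fading marker. Expect an apparent total loss, although a small population persists in back muscle. Unlike CD161, the protein is probably scarcer rather than relocated, and ordinary permeabilisation does not recover it. Citrate and Triton suffice only for littermates, whose brightness therefore cannot justify a mutant zero. The following remedy is empirical and rests on limited evidence.

1. Rehydrate adjacent mutant sections containing myosin-positive back muscle. Avoid the limbs, which lack muscle.
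2. Assign them to citrate alone, acetone alone or both, with no-primary controls.
3. For citrate, heat at pH 6 and 95°C for 15 minutes, then cool for 20.
4. For acetone, immerse at −20°C for 10 minutes, then air-dry for 10.
5. Block in 5% horse serum with 0.5% Triton, and stain.
6. Apply the treatment giving the best specific nuclear signal to both genotypes before counting.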